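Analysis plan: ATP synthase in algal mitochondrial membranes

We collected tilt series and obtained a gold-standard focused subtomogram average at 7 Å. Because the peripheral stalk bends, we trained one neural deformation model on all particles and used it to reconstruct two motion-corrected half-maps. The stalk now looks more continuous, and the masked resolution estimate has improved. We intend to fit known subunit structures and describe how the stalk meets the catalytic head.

Standard practice would accept the new average on its masked Fourier shell correlation (FSC), but that can understate overfitting. One deformation model shaped both halves, and any correlated noise it left in the surroundings is cut away by the mask.

We will therefore compute FSC from the unfiltered halves of both averages, unmasked and with an identical tight mask, and inspect every shell through Nyquist. An unmasked high-frequency shelf or upturn confined to the deformation-corrected average will count as suspect. If both averages show it, we will search for duplicate picks or another shared cause.

Given a suspect curve, the new average will serve only for the stalk, and only if its local resolution is clearly coarser than the onset. We will filter to that local resolution, fit subunits with distance restraints, and refine the complete assembly against the conventional average with reference restraints.

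Given a clean curve and better density, we will use the new average to its local resolution, although bias is not thereby excluded. We will report all curves and each region's supporting map.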